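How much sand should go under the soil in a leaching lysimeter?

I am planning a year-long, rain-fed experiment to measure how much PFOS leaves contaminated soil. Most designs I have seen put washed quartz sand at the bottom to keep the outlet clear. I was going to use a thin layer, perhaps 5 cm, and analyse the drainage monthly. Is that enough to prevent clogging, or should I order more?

Use none if you can. Once sand drains, its air-water interfaces capture PFOS, and each centimetre can delay breakthrough by roughly 65 mm of drainage. Your thin layer could take 325 mm to cross, which exceeds a year's recharge in many places.

Before ordering, calculate the required drainage as D = L(θ + KA). L is thickness, θ is operating water content, K is the interfacial partition coefficient and A is interfacial area per volume. For dilute PFOS, start with K = 0.15 cm and also try 0.03–0.6 cm. A is about 43 cm⁻¹ in well-drained coarse sand, but much smaller within a capillary fringe. Aim for D below a tenth of your expected drainage.

That usually points to fine stainless mesh on a perforated plate. This design is untested and the numbers could be off severalfold, so compare PFOS with a conservative tracer through your base at realistic unsaturated flow. A flooded rinse can pass misleadingly. If you keep any bed, extract it afterwards, pore water included, for your mass balance.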